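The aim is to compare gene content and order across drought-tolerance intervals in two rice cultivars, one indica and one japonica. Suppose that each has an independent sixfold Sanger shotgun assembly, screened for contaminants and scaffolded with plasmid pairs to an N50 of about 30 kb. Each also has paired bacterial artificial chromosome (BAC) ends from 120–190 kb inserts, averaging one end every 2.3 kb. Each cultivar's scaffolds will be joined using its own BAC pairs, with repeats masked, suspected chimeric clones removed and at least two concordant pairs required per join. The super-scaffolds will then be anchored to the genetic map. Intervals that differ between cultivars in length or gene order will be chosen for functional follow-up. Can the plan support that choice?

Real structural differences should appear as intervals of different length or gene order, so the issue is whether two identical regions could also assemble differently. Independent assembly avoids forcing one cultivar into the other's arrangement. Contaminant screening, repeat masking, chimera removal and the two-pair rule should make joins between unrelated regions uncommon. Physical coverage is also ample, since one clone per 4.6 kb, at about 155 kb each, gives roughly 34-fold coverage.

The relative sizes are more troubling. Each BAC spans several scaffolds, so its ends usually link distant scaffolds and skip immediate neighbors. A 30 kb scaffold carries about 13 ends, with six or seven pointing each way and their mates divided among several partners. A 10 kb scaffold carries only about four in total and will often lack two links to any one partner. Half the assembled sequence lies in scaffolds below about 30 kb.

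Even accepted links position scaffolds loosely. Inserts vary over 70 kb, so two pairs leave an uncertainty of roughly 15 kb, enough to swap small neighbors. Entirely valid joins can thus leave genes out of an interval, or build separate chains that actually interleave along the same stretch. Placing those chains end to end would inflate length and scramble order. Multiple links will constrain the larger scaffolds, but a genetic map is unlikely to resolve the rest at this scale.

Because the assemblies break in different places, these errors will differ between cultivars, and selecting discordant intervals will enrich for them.

The plan cannot support the choice until something establishes which scaffolds are adjacent. How much damage comes from skipping that step is an empirical matter that these numbers do not settle. The experimental evidence, though sparse, suggests that super-scaffolds built this way can span almost twice the true length, too much distortion even for nominating candidates.

The differing breakpoints offer a way forward. Where the indica assembly stops, a japonica scaffold will often continue into the next indica piece, and the reverse also holds. Since the two genomes are broadly collinear, unique alignments between them can supply the missing intermediate links without new sequencing. I would make those joins first, requiring two supporting anchors and transferring order and orientation without copying sequence. The BAC pairs would follow, now connecting much longer pieces, and the genetic map would come last.

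Two checks should precede selection. Each assembly's summed span should be close to its expected genome size, since a large surplus points to persistent interleaving. Also, borrowing order can make truly different regions look alike, so borrowed joins in the drought intervals need support from that cultivar's own clones or PCR. Length and gene order can then be compared, with unsupported gaps treated as unknown.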